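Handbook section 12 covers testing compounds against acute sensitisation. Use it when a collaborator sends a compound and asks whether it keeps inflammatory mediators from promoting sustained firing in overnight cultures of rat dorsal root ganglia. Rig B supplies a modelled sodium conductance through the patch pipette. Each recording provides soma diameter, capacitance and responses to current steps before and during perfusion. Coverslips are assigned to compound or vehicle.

1. **Select transiently firing somata wider than 30 µm.** Their threshold typically drops by around half. Small cells are tempting as nociceptors, but begin near their tipping point and barely move on this measure. If the target exists only in small cells, budget more recordings or change readout.
2. **Run vehicle and mediator-free controls first.** The size guidance has a narrow evidence base and varies with species, so verify the shift, scatter and drift.
3. **Fix temperature and model kinetics, and restore −65 mV for every measurement.** Mediators depolarise the membrane.
4. **Bracket rheobase to 50 pA with two-second pulses.** Add conductance, checking rheobase again, until that stimulus gives at least four spikes. Two or three can occur erratically, and fixed suprathreshold pulses test something else. Some large cells will destabilise before converting, so prepare spares.
5. **Record conductance divided by capacitance, then repeat in mediators.** Enter zero if no addition is needed, because discarding these cells removes strong responders.
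6. **Compare absolute drops between treatments, with baseline as a covariate.** Zero has no logarithm.
7. **Plan 16 × (SD/(fΔ))² cells per arm.** Here Δ is the vehicle drop, SD its standard deviation and f the fraction blocked. This gives 80% power at the 5% level.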